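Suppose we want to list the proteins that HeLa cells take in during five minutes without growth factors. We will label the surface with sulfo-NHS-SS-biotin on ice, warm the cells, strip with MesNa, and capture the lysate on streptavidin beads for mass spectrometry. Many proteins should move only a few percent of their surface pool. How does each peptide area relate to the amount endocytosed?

Set a protein's starting surface label to 1. Warming moves a fraction f inside, leaving 1 − f outside, of which a fraction r survives stripping. Beads capture both pools, so the signal is f + r(1 − f), and the share wrongly counted as endocytosed is:

r(1 − f) / [f + r(1 − f)]

When f is small and equals r, that is about half.

Because r differs between labs, measure it by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Subtract unlabeled background and scale to cold, unstripped cells. Never-warmed stripped cells give r, and warmed stripped cells minus r approximate f. Individual proteins may depart from these averages.

Masking shrinks the surface term. After stripping and quenching, give cold, intact cells 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA for 30 minutes, then wash extensively before reductant-free lysis. Confirm that r falls while f holds.

Whether the mask survives lysis and capture is unproven, so always subtract peptide areas from an identically processed, never-warmed control. For this short pulse, also mask unless the share is negligible for your slowest proteins.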